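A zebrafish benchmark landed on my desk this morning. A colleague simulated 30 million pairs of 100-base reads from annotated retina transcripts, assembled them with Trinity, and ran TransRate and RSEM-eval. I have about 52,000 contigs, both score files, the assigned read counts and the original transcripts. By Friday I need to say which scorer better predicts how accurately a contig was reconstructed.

It is tempting to calculate one correlation per tool and pick the larger. But both tools share out ambiguous reads by probability, so a faithful contig enclosed in a longer one may end up with no reads and the worst score. Alignment accuracy ignores that redundancy. These contigs can hurt one tool's correlation far more than the other's, enough to erase or reverse a wide lead. I will work in this order.

1. I will link contigs to transcripts by reciprocal best alignment and compute F = 2PR/(P + R). P is correct bases divided by contig length, and R is correct bases divided by transcript length. I will count unmatched contigs apart, as they are not necessarily wrong.

2. I will draw each score against F, watching for a stripe along the bottom that runs into high accuracy.

3. I will mark contigs at TransRate's minimum and those with RSEM-eval impact at or below zero. The latter cutoff is provisional, so I will compare it with assigned reads. Any clamping of negative values is for the figure only.

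4. I will confirm that accurate marked contigs are nearly readless and contained in others. Some bottom scores may be true misassemblies.

5. I will compute both Spearman correlations on every matched contig, giving ties average ranks. This describes the scores as delivered.

6. I will drop contigs marked by either tool and recompute on the common remainder. This describes grading among read-supported contigs, but it selects on the scores, so I cannot present it alone.

7. I will put the analyses side by side with contig counts, correlations, differences and paired bootstrap intervals, resampling the same contigs for both tools. I will state the marking rules and how many each caught.

Friday's answer names a winner only if both analyses do so consistently. Otherwise, it says the order hinges on bottom-scored contigs. Either way, one assembler cannot establish which tool is generally better.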